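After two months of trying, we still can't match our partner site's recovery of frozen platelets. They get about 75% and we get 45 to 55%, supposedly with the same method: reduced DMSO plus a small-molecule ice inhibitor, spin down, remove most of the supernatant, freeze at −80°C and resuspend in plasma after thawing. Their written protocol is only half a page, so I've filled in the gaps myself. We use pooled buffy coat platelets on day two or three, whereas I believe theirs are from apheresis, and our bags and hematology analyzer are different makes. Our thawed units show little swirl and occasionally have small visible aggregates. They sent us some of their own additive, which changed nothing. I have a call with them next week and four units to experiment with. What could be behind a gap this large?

I would suspect handling around the spin and thaw first, since aggregates suggest activation, although poor swirl is common after freezing. Resuspend the pellet gently and completely before freezing, thaw at 37°C, and add warm plasma slowly. Match their residual volume and bag thickness too, because these affect cooling.

Starting material comes next, as older buffy coat pools may fare worse than fresh apheresis platelets. Counting could also contribute, because analyzers treat fragments differently, so exchange fixed samples and compare calculations.

Save your units until the call, and ask for a video, spin settings, final DMSO, rest times and some bags. Get their inhibitor concentration and incubation time and temperature too, since cold or skipped incubation can make an inhibitor harmful to red cells, though platelets may differ. Split two units between their handling and yours, and one between bag types, keeping the fourth for confirmation. Calculate total platelets before spinning, after supernatant removal and after thawing, since you may simply be discarding them. If the gap persists, try a day-one apheresis unit.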